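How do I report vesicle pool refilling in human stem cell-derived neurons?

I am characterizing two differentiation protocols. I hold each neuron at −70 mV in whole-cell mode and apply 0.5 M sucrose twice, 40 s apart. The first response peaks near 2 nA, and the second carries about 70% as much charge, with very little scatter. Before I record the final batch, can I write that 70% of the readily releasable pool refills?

Best answer: Call it relative recovery of sucrose-evoked charge, and use it to compare your protocols. Sucrose itself can raise access resistance, perhaps doubling it by the second application. That costs driving force and shrinks the response. At 2 nA, going from 10 to 20 MΩ uncompensated would give a peak ratio near 0.78 despite complete refilling, although charge usually suffers less. A reproducible artifact produces little scatter, too.

Evidence for the doubling is thin, so check your own cells. About 100 ms before each application, deliver a 5 mV hyperpolarizing step and divide it by the peak capacitive current. Report both resistances and their ratio for each protocol. Compensate where stable, and choose exclusion limits beforehand.

Next, multiply current I by uncompensated resistance R. If this is appreciable beside the driving force V, recalculate every point as I/(1 − IR/V), using magnitudes, then subtract the steady state and integrate. Present this as a sensitivity analysis.

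Finally, confirm that both protocols give similar resistance changes and response sizes, because larger currents lose proportionally more.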